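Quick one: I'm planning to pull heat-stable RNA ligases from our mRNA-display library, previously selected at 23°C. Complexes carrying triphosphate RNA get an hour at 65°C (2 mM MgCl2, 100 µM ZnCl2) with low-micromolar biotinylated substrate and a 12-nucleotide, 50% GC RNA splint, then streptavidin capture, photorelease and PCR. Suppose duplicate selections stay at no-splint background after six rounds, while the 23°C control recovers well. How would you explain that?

Let's draw what has to survive at 65°C. We need a folded enzyme, but we also need the splint holding both RNA ends together. Twelve nucleotides across the junction gives us only about six base pairs per side. At 50% GC, low-micromolar strands and 2 mM magnesium, each arm melts at very roughly 20–35°C. Stacking across the nick helps, but won't close a 30-degree gap. So our hot selection is effectively a no-splint reaction, and even a perfectly stable ligase would go uncaptured.

Could we instead be destroying the RNA? Magnesium and zinc promote cleavage when hot, but an hour near neutral pH should cost us only part of the pool, whereas we would need nearly total loss. The 23°C control shows that capture, release and PCR work, but says nothing about annealing at 65°C.

Our likeliest explanation is a melted splint, so we haven't yet tested whether the library contains heat-stable ligases. We should lengthen the splint, and the substrates as needed, to about 20 base pairs per side, confirm that both arms stay annealed at 65°C in this buffer, and restart from the original pool. Preheating and then ligating at 23°C is less stringent, because it also recovers enzymes that simply refold.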